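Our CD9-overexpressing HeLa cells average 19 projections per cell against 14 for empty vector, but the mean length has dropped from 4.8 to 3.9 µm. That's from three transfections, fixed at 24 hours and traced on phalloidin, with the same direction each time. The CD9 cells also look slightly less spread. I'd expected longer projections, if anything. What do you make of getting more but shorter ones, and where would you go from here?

My best bet is that CD9 is adding short projections, which pull the mean down without the others necessarily shrinking. Your averages imply about 74 µm of total projection per cell against 67 µm, and adding five projections of 1.4 µm to the original 14 would reproduce your result. That is biologically reasonable, since CD9 favours curved membrane and can affect projection number and shape without promoting elongation. Three concordant transfections are encouraging, although the effect size is still uncertain.

One alternative is that the extra strands are retraction fibres. CD9 modulates integrin adhesion, your cells are less spread, and phalloidin stains fibres left by a withdrawing edge just as it does filopodia. Another is that they only look short. Some membrane proteins induce thin, actin-poor tubules whose outer parts phalloidin misses, and if CD9 does this, you would underestimate length mainly in that group. Less likely, the same amount of actin or membrane is being shared among more projections, making all of them shorter.

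I'd proceed in this order:

1. Replot your existing traces as counts per cell in length bins, such as under 2, 2 to 5 and over 5 µm. Extra short ones with unchanged long ones support addition, whereas losing long ones suggests shortening or missed tips.
2. Measure cell area and projections per unit of free perimeter. If the difference disappears between cells of similar area, spreading may explain it. Compare paired transfection means rather than pooled projections.
3. Trace the same cells in phalloidin and CD9 itself, using a fluorescent tag or antibody added after fixation. If CD9 extends further, measure tagged CD9 against a similarly tagged membrane protein that doesn't induce tubules. Fluorescent WGA added before permeabilizing is another option, but check it against CD9, since membrane stains can miss tips too.
4. Film about ten cells per group with a membrane marker, every five seconds for five to ten minutes. Filopodia grow outwards, while retraction fibres are left behind. Then fix and reimage them, and measure live in future if counts or lengths fall. If live imaging is impractical, myosin-X at tips and fascin along shafts support filopodia.
5. Repeat blind with a membrane protein control and a lower CD9 dose, because empty vector doesn't control for overexpression.

If spreading remains a confounder, replate both groups on fibronectin for the same interval, or use adhesive micropatterns to fix their area. For now, I'd report more numerous projections with a lower mean phalloidin-stained length, and hold off calling them filopodia.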